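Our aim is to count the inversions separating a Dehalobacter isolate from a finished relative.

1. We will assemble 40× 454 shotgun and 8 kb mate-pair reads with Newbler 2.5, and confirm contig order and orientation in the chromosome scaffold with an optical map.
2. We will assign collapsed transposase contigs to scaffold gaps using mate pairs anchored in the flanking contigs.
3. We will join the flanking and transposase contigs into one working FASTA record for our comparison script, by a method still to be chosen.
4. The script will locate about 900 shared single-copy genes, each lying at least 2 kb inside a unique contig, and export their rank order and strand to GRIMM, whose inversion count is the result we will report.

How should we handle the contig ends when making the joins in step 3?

GRIMM will see only a signed list of about 900 genes, so I am asking whether anything done at a contig end could change a gene's presence, rank or strand. The exact bases at a join, and the distance across it, never reach the calculation.

My first thought is that Newbler contigs bordering a repeat may carry a little of that repeat at their ends. Joining them directly to a transposase contig could duplicate a short stretch or leave a few bases missing. The collapsed transposase is also a consensus that may match no individual copy exactly. These would be real defects in a finished genome, but every marker here lies at least 2 kb inside a unique contig. Such errors would shift its coordinates while leaving its sequence, rank and strand intact.

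Could a join create a false marker? I can't see a plausible route, since a short junction would not resemble a whole single-copy gene, and the repeated transposases are excluded by definition. Even putting the wrong transposase in a gap would leave the exported list unchanged.

What could change the count is a unique contig placed backwards or out of order. That deserves thought because transposase repeats both break assemblies and provide sites for real inversions. However, order and orientation are settled in step 1, where 8 kb mate pairs should comfortably span ordinary insertion sequences and the optical map gives independent confirmation. Step 3 simply inherits that layout. Inversions containing no marker will go unseen, and GRIMM will give a minimum number, but neither limit depends on how the ends are treated.

I am therefore confident that trimming, merging overlaps or sequencing across the junctions would give the same count as the simplest method. I would leave the ends as they are and concatenate the contigs in their confirmed order and orientation, with a fixed spacer such as 100 Ns marking each join, then go on to step 4.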